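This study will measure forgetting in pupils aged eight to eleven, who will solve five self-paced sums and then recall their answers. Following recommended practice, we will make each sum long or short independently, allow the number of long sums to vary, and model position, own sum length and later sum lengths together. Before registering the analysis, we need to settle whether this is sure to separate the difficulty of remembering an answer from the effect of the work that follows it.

A hasty report might remove own length from the model, see the forgetting estimate hold steady, and conclude that long sums do their own answers no harm. That would misread the design. Children this age do recall long-sum answers worse, but independent assignment breaks the link between own length and later lengths that can mask forgetting in fixed mixes. A steady estimate is expected even with a real cost.

The design does separate the two effects, although it cannot guarantee precise estimates or attribute the effect of later sums to time alone.

We will score recall against each pupil's own answers and check the delay conditions for chance imbalances in own length. We will measure the cost directly, comparing long-sum and short-sum answers at the same position with the same later lengths. We will start at position five and examine the others whatever it shows. Forgetting will be estimated from the later-length term of the full model, and both effects will be reported with confidence intervals.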